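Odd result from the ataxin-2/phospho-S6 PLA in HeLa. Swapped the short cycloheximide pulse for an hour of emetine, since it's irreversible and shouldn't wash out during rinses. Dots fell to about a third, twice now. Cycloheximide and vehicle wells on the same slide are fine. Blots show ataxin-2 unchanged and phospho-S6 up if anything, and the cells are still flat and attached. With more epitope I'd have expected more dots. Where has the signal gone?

Most likely the hour of emetine has moved ataxin-2 away from the phospho-S6. Holding ribosomes on mRNA, even irreversibly, doesn't hold their partners, and a protein that needs active translation can leave. Emetine can also induce eIF2α phosphorylation, a marker of initiation arrest, so you are probably fixing a different state, though that phosphorylation may not itself cause the loss. PLA reports proximity, so both proteins can remain abundant while the dots disappear. The rise in phospho-S6 fits, since elongation inhibitors activate mTORC1 and S6 kinase. You changed both drug and duration, though, so you can't yet say which matters.

I'd run vehicle, cycloheximide and emetine for 5 and 60 minutes each on one slide, at your current doses, and blot parallel wells for phosphorylated and total eIF2α. If both long treatments lose signal, it's duration, as strong, prolonged cycloheximide can do this too. If emetine is low even at five minutes, suspect the drug itself and return to cycloheximide. Accept a pulse only if dots stay near the vehicle level and phospho-eIF2α stays at baseline.

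Before that, look at your existing images for a counting artefact. More phospho-S6 could produce crowded dots that merge and get counted as one. Large, bright blobs with equal or higher integrated signal per cell would give this away, and shorter amplification or more dilute primaries would fix it. Sparse, normal-sized dots rule it out.

Include ordinary immunofluorescence for both antibodies in the repeat, since a blot won't reveal relocalisation or epitope masking in fixed cells. Also pair ataxin-2 with an antibody to total S6 or another 40S protein. If that signal falls too, loss of ribosome proximity is likely, which you could confirm across a sucrose gradient. If it holds, the effect is specific to the phosphorylated pool or its detection.

For routine work, drop the emetine. Use 100 µg/ml cycloheximide for 5 to 15 minutes at 37 °C, keep it in the rinses to prevent washout and fix promptly, or simply fix straight from the medium, since your vehicle wells already work.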